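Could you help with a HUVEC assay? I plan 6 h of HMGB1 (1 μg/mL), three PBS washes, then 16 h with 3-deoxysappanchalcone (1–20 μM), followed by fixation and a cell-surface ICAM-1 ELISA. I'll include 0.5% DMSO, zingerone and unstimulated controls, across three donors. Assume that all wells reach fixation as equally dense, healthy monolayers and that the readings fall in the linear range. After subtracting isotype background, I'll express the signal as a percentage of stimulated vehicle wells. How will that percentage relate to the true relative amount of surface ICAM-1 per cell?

My first thought is that a chalcone at 20 μM could injure endothelial cells, lowering the signal per well without any specific effect on ICAM-1. A 30% cell loss would mimic roughly 30% inhibition. But equally dense, healthy monolayers at fixation remove that explanation, and the linear range rules out a saturated readout compressing the differences.

Could leftover compound disturb the detection? Assuming 100 μL per well, the top dose supplies 2 nmol, or roughly half a microgram. A coloured phenolic compound could interfere with a peroxidase reaction at micromolar levels, but fixation, blocking and antibody washes come first. Even three tenfold dilutions would bring the free compound to about 20 nM, against substrate at hundreds of micromolar or more. Any retained colour would also be subtracted using matched isotype wells.

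I also wonder whether the response fades during the 16 hours without HMGB1. Surface ICAM-1 builds over several hours and generally persists for a day or so, so I expect some elevation to remain. Any decline would narrow the window between stimulated and resting cells, but the ELISA would still report what is present at fixation.

I therefore expect your percentage to track the true relative surface ICAM-1 per cell closely, so that 60% means about 0.6 times the average amount on stimulated vehicle cells. Normalise within each donor. Because resting HUVECs carry some ICAM-1, complete reversal of the induction would bring the value down to the unstimulated control rather than to zero.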